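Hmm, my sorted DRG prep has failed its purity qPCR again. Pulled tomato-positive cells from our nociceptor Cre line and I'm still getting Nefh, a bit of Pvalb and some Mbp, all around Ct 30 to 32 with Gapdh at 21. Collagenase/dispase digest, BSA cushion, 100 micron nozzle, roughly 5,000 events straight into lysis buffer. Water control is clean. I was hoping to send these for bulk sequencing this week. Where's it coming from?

It's most likely a trace of myelin debris plus real expression in your sorted neurons, and I doubt the prep has failed. Those signals are 9 to 11 cycles behind Gapdh, or roughly 500 to 2,000 times lower assuming similar efficiencies. A good DRG sort will rarely be completely negative.

Mbp probably comes from myelin fragments or glia stuck to the neurons, which a BSA cushion only partly removes. Nefh is expected, because A-delta nociceptors express it. The Pvalb could be RNA from broken large neurons or a few tomato-positive proprioceptors, since some nociceptor lines, including Trpv1-Cre, label more broadly during development.

The quickest check is to run your remaining cDNA beside unsorted DRG, with Scn10a as a positive marker and a no-RT control if you have spare RNA. Clean water doesn't exclude genomic DNA, which matters at these Cts. After normalising to Gapdh, I'd be happy with Scn10a maintained or enriched and Pvalb and Mbp down about tenfold or more. If so, send the samples this week, provided RNA quality is good on a Bioanalyzer Pico chip or equivalent. Ask for a low-input library prep, and use DNase if the no-RT control comes up within about five cycles of the sample.

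If Mbp is barely depleted, add a wash and a Percoll or myelin removal step next time, tighten the singlet gate, and use a viability dye. Sorting a few hundred cells onto a slide will show you whether glia or debris are riding along. If Pvalb is barely depleted, stain DRG sections for parvalbumin and look for overlap with tomato. Cleaner sorting won't remove cells that really are labelled, so you would need to call the population Cre lineage or switch to adult labelling.

Process all the groups the same way, and be cautious about differential expression hits in myelin genes, since those can simply track carryover between sorts.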